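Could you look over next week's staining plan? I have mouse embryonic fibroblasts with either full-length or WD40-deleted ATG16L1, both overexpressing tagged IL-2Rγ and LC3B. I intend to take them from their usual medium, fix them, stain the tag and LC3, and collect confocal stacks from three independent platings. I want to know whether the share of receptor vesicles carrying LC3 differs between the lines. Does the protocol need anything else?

Your treatment plan can stay as it is. The receptor that needs extra help in engineered fibroblasts is IL-10RB, which scarcely meets LC3 after IL-10 alone, so ATG16L1 comparisons with it require bafilomycin A1 pretreatment. You are overexpressing IL-2Rγ, which overlaps with LC3 without that drug. Adding it would disturb trafficking to obtain a signal that is already available.

Fix both lines side by side. For ectopic LC3B, five minutes in 100% methanol at −20°C before antibody staining is one option. Keep acquisition settings and spot thresholds the same throughout.

In each cell, divide the number of LC3-positive receptor vesicles by the number of all receptor vesicles. Give that total alongside the fraction, so that readers can tell a change in vesicle supply from a change in LC3 association. Then displace one channel and score again to estimate coincidental overlap.

Go ahead without bafilomycin, and compare the two genotypes' fractions across your three platings.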